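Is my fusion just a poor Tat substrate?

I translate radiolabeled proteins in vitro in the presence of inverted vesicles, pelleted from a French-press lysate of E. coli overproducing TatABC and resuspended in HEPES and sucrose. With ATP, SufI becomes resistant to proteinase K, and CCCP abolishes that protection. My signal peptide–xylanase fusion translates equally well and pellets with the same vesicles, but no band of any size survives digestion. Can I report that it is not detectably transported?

Yes, for these conditions. A blank Tat assay can mislead when the vesicles were reconstituted from detergent, since they then lack sufficient MPIase, a glycolipid needed for transport. Yours came from mechanical breakage and kept their native lipids. Energy-dependent protection of SufI confirms that they work, so adding MPIase liposomes would address a shortage you do not have.

Finish the comparison in the normal way. Repeat both reactions side by side, digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C, and precipitate with trichloroacetic acid. Load a dilution series of each input to establish your detection limit. Report protected material, whether cleaved or full length, as a fraction of input. Include a SufI digestion with detergent to show that its protection depends on a sealed membrane.

The pelleting does not contradict your conclusion, because precursors can bind membranes or aggregate without crossing. I would look next at whether the xylanase folds in your translation mixture, as Tat generally favors folded cargo.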